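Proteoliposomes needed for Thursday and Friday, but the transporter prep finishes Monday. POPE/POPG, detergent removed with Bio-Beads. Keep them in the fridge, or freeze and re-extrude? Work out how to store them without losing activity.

I'd freeze them and extrude on each assay day. Many transporters last a few days at 4 °C, but others fade, and frozen aliquots give Thursday and Friday the same starting material.

Reconstitute on Monday, since the protein is usually safer in lipid than in detergent. After the last Bio-Bead change, probably Tuesday morning, remove the beads and pellet the vesicles at about 200,000 g for 30 to 45 minutes. Resuspend at 10 to 20 mg/mL lipid in your internal buffer, snap freeze single-use aliquots in liquid nitrogen, and store at −80 °C. Cryoprotectant is usually unnecessary because you'll be reforming the vesicles.

On the day, thaw at room temperature, add anything you need inside, and do three freeze-thaw cycles to load it. Extrude 11 to 21 times through a 400 nm filter, or 200 nm for more uniform vesicles. Work at about 25 to 30 °C, because POPE-rich mixtures stiffen in the cold and clog the filter. Exchange into osmotically matched external buffer by pelleting or desalting just before the assay. Prepare about a third extra for losses, and treat protein-free liposomes identically.

The fridge is better if your transporter is known to dislike freezing, or if you need to preserve its orientation, which freeze-thaw can scramble. In that case, keep the vesicles sealed at 4 °C with the same buffer on both sides, and set up gradients only on the day.

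For an untested protein, split the batch between fridge and freezer. On Tuesday, measure initial uptake in a fresh sample and one that has been frozen and extruded, normalising to recovered protein. If freezing costs much activity, use the fridge portion and repeat that reference measurement each day.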